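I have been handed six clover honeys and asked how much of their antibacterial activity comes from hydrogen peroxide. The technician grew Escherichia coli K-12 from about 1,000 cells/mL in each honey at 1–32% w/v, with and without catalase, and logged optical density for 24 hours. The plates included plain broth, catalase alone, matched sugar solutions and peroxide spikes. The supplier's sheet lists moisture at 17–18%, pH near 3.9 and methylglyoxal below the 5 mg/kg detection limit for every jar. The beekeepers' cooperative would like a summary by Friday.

I will use the ordinary comparison and credit the activity that catalase removes to peroxide.

That reading can mislead with honeys rich in methylglyoxal (MGO), such as manuka. Catalase can also weaken inhibition by MGO alone, so those honeys need matched MGO controls, with and without the enzyme, to avoid overstating peroxide. Here MGO is undetectable in every jar, even before dilution. A matched control would amount to the sugar solution we already have.

First, I will confirm that catalase cleared the peroxide spike in honey and that catalase alone left growth essentially normal.

Second, I will blank-correct the curves and interpolate the time at which each well reaches 10% of the untreated maximum optical density. I will use the whole run, since a delayed culture usually catches up and its final density hides the effect. Wells that never cross will be listed as over 24 hours and left out of any subtraction.

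Third, I will calculate each delay, D, by subtracting the crossing time of the broth control with the same catalase treatment. At each concentration with a measurable delay, the peroxide delay is P = D(honey) − D(honey + catalase). The peroxide share is roughly P/D(honey), provided P exceeds replicate error.

Fourth, I will look for all-or-nothing growth, which is quite possible in honeys like these. If there is little delay to measure, I will compare minimum inhibitory concentrations instead, taking the lowest concentration that prevents growth for 24 hours. A rise with catalase indicates a peroxide contribution.

Finally, I will compare any remaining inhibition with the sugar controls and call it non-peroxide activity, without assigning it to a compound. A direct measurement of peroxide production in the diluted honeys will serve as a cross-check, and then the summary can go to the cooperative.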